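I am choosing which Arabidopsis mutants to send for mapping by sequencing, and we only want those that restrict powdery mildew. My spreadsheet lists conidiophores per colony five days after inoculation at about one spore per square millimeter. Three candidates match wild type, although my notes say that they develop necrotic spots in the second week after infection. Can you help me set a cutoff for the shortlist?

Hold those three back from any cutoff until you have tested them at around 100 conidia/mm² with a seven-day harvest. Your spreadsheet describes the fungus before any tissue died. Sparse inoculum can slow and soften that response, so you risk discarding mutants with real, late resistance.

Inoculate them alongside wild type at three weeks old, confirming the dose with agar-coated coverslips. Include uninfected plants and your original low dose for comparison. Stain leaves from at least ten plants per line with trypan blue, then tally mature conidiophores in five random 0.16 mm² fields per leaf, necrotic and blank fields included. Individual colonies will be indistinguishable, so express each plant's tally per mm² examined.

Shortlist any line that falls below wild type in independent inoculations, and phenotype its mapping population under the same conditions. Drop a line only if its spots were established well before harvest. The schedule comes from just one mutant, so watch when yours first spot at the high dose and, if necessary, sample about three days afterward.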